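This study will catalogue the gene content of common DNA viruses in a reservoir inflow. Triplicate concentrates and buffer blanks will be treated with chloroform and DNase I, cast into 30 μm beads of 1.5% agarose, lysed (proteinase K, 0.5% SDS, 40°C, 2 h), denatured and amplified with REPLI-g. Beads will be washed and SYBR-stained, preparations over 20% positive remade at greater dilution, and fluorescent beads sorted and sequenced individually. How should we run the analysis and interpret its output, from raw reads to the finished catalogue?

Each fluorescent bead should represent one virus, usually as a partial genome. We will trim reads, assemble each bead with SPAdes in single-cell mode, remove contaminants found in blanks, identify viral contigs with geNomad and assess completeness with CheckV. Genomes will be clustered at 95% identity over 85% of the shorter sequence, and genes predicted, clustered and annotated against PHROGs and Pfam. Uneven amplification means that missing genes may simply be unrecovered, and that read depth cannot indicate abundance.

Shared beads or migrating DNA could assign genes to the wrong virus. At 20% positive, Poisson loading puts multiple particles in roughly 11% of positive beads, and fewer at greater dilution. Unrelated genomes generally assemble separately, and chance pairings will seldom recur. Genome-length DNA and branched amplification products stay largely trapped in agarose, so leakage should contribute only minor reads. Even a misassigned gene would still come from the inflow.

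The straightforward reading therefore holds. We will report consensus gene sets for viruses recurring across beads and replicates, with bead counts and completeness.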